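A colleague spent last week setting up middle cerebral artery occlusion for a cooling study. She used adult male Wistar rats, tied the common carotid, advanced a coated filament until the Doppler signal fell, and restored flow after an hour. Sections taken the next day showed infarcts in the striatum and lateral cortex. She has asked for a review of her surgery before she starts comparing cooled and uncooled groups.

Tying the common carotid is standard, and its weakness is that it can starve a posterior cerebral artery lacking basilar supply. That anatomy is common in C57BL/6 mice, where an open carotid, a pterygopalatine tie and a short coating help prevent much larger lesions.

Her animals, however, are Wistar rats, which normally have a well-developed basilar connection. Her infarcts also lie where intended. She should keep the tie and proceed. Findings on posterior injury vary among laboratories, so she should still glance at the hippocampus and thalamus when measuring each brain.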